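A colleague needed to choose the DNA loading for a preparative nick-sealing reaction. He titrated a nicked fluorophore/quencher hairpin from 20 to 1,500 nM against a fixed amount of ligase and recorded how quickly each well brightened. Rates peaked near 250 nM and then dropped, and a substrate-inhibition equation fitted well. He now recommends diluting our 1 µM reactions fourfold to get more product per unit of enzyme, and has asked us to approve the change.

Hold the change until the downturn has been seen with a second readout. At a few hundred nanomolar, a molecular beacon's fluorescence can trail the actual sealing. An inhibition equation may fit that artefact well, yielding a meaningless Ki and a needless dilution.

The deciding step is to ligate an end-labelled, quencher-free version from 20 to 1,500 nM under the same conditions. Stop early, run a urea gel, and multiply each fraction ligated by its starting concentration. The fraction alone will mislead, since it shrinks with ordinary saturation. If product per minute levels off, inhibition gives no reason to dilute. If it falls, inhibition deserves modelling.

For the kinetic constants, inspect the raw traces for delayed rises and collect a denser series safely beneath them, probably at 10–225 nM. The ceiling is poorly documented and its cause is untested, so he must locate his own. Divide the initial slopes by the sealed-minus-nicked calibration slope and fit v = Vmax[S]/(Km + [S]), reporting the exclusions. Standards matched to each concentration cannot be trusted to rescue the high wells, because they correct brightness and may leave a delay untouched.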